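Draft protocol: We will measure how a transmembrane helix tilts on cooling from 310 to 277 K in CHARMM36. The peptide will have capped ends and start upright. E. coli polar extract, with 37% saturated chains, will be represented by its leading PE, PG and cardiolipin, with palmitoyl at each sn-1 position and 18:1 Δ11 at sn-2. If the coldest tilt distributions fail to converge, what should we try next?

Comments: Before extending the runs, consider that the host keeps only the most plentiful parts of a diverse material. Such trimming changes the share of each class and probably makes orderly packing easier, especially when thermal motion is weak.

This host is half saturated and has no minor chains. It may partly gel and trap the helix, so extra sampling would refine a tilt belonging to the wrong membrane. Dominant native chains can over-order a bilayer, though experience varies between labs, so test that first.

1. Plot peptide-free area, thickness and trans dihedral fraction against temperature, looking for a bend at the cold end.
2. Restore the saturated fraction by giving PG two cy17:0 cis-9,10 chains and no palmitoyl.
3. Exchange Δ11 for non-native oleoyl (Δ9), whose mid-chain kink can compensate for missing variety.
4. Combine 72% POPE, 23% of that PG and 5% cardiolipin (two palmitoyls, one oleoyl, one cy17:0).
5. Verify against the full composition at several temperatures, with microsecond replicates at 277 K, before reinserting the helix.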